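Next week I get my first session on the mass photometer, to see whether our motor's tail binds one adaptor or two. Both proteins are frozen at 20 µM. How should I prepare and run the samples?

Mix the proteins at micromolar concentration, then dilute to about 10 to 20 nM immediately before measuring. The main risk is that the complex falls apart on dilution, making two bound adaptors look like one. Work out the expected masses beforehand, including tags and any dimerization. Species below about 30 to 40 kDa are generally invisible, and a small adaptor may give poorly separated peaks.

On the day, thaw both proteins and spin them for 10 minutes at top speed in a cold microfuge. Bring freshly filtered buffer at room temperature, such as 20 mM HEPES pH 7.5 with 100 to 150 mM KCl, without carrier protein or detergent and with minimal glycerol. In low-binding tubes, mix 1 µM tail with 0.5, 1, 2 and 4 µM adaptor, counting each as its native oligomer, and incubate for 15 to 30 minutes. Ten microliters of each is plenty.

Use clean coverslips, rinsed alternately with water and isopropanol and blown dry. Check a buffer blank, calibrate with standards such as BSA and thyroglobulin, and measure each protein alone, since an adaptor that dimerizes by itself changes the interpretation. For each mixture, focus on 18 µL of buffer, dilute a little sample to about 200 nM total protein, immediately mix 2 µL into the drop, and record for 60 seconds. Aim for a few thousand well-separated landings, and do three repeats in fresh wells.

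A peak at the mass of the tail plus two adaptors that grows through the titration shows that two can bind. Seeing only one is less conclusive, especially if free tail remains. In that case, lower the salt, or crosslink the concentrated mixture with 0.5 to 1 mM BS3 for 30 minutes and quench with Tris, treating each protein alone as a control. Bring the BS3 along so you can try it that session. If the complex is still too weak, SEC-MALS lets you work at micromolar concentrations.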